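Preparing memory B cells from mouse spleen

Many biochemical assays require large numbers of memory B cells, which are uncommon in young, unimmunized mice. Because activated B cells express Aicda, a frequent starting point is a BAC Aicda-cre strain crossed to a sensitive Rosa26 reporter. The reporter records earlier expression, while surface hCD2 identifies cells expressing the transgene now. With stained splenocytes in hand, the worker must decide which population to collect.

The reporter should define only a parent population, within which memory is established by other evidence. Low Aicda activity in developing B cells is sufficient for recombination but can escape hCD2 staining. These cells mature into permanently labeled naive cells, which survive the exclusion of CD93⁺ transitional cells and may form the majority of the reporter⁺hCD2⁻ population.

1. **Estimate the inherited label.** Determine the reporter-positive fractions of T2 cells (b) and mature non-germinal-center cells (f) in individual pilot animals. The developmental contribution is approximately b/f, on the assumptions that labeling is stable over time and does not affect survival. As the ratio nears one, the reporter loses its value as a memory marker. This background is invisible in Cre-negative controls.

2. **Define the parent population.** Apply successive gates for live singlets, dump⁻CD19⁺B220⁺CD138⁻ cells, CD93⁻CD43⁻ cells, CD38⁺GL7⁻ cells and reporter⁺hCD2⁻ cells. The dump must contain CD3, as labeling extends to some T cells.

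3. **Collect switched memory.** Require the absence of both IgM and IgD, supported where possible by IgG or IgA staining. This is the step that removes labeled naive cells.

4. **Collect unswitched memory separately, if required.** Exclude the marginal zone population and accept IgM⁺ cells only when they express CD73, CD80 or PD-L2. Record the loss of marker-negative memory as a limitation.

5. **Meet the yield without widening gates.** Use pooled spleens, or immunize and sort with an antigen probe no sooner than four weeks afterward.

6. **Assess enrichment.** Sequence JH4 introns from the product, unlabeled naive cells and germinal center cells. Compare the percentages of sequences with mutations, since a high mean can conceal an unmutated majority. Even activated cells can be unmutated, so the percentage is not a measure of purity.

Experience differs between laboratories, and less sensitive reporters or tamoxifen-pulsed Cre may give much less developmental labeling. Determine b/f afresh for each combination of driver, reporter and age.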